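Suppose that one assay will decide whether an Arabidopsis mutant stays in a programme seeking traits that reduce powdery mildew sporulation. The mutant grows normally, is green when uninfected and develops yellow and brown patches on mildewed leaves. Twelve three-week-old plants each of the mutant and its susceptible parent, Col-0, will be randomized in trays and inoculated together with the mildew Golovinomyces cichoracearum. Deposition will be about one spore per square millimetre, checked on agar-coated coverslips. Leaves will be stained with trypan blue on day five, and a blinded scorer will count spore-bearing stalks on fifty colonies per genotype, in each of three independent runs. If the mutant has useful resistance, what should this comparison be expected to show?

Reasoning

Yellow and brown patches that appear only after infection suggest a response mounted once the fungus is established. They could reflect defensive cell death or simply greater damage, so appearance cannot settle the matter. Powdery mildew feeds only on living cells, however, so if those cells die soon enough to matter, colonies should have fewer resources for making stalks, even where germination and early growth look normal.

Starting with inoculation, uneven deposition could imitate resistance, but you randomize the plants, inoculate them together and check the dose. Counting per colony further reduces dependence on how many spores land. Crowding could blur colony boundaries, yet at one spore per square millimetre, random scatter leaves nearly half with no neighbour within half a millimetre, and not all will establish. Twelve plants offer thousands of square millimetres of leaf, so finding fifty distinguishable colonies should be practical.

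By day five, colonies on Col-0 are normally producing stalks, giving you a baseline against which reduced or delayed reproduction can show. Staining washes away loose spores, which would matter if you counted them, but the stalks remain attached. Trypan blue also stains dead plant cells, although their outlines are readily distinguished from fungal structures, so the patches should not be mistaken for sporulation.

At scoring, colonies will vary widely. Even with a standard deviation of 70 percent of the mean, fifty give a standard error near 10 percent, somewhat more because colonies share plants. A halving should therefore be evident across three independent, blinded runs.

That precision helps only if the response has begun when you harvest. Will there be any patches by day five at this dose? You have not said when they appear, and the first stalks could form while the tissue beneath is still alive. The spacing that makes colonies countable also leaves most cells uninfected. If yellowing depends on the total amount of infection, sparse inoculation would delay it further. That dependence is only a suspicion, but either delay could hide a large reduction in later sporulation.

You may well see little or no difference even if the mutant has useful resistance, so similar counts should not remove it. I would base the decision on a heavy inoculation, around a hundred times your planned density, scored at about day seven. Colonies will merge, so count stalks per square millimetre in random fields, including dead or empty ones. Confirm that patches appeared a few days before harvest, and keep your sparse assay alongside to detect any earlier resistance.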